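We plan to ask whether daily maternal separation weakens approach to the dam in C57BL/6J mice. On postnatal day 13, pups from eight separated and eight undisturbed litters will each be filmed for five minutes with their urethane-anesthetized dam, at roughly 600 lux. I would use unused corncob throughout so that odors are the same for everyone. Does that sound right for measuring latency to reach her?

Change the bedding, because on wholly unused corncob most pups of this age freeze, which could hide any effect of separation. For each pup, evenly spread 100 cc of clean corncob mixed with 30 cc of soiled bedding from its own home cage. Roughly nine in ten normally reared pups approach on this. Both observations come from practical experience, so the mixture is a usable default without being a proven winner head to head. Run both groups on it, and score time spent immobile separately so that a long latency isn't automatically read as weak attachment.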